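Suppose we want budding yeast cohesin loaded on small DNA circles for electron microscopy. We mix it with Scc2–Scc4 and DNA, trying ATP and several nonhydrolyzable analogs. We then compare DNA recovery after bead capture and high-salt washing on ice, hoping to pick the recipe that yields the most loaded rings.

The brightest band could send the wrong complex to the microscope. Before hydrolysis, the loader and Smc3 can already surround DNA, outside the main ring. Cold salt leaves that enclosure closed, and cutting DNA empties either state. So warm the washed beads in nucleotide-free 500–750 mM NaCl for an hour at 32°C, wash again, and rank recipes by the fraction of input remaining. The intermediate lets go, while finished rings mostly hold. That timing comes from fission yeast, so recalibrate for our proteins and each analog, seeking a plateau that preserves the ATP signal.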